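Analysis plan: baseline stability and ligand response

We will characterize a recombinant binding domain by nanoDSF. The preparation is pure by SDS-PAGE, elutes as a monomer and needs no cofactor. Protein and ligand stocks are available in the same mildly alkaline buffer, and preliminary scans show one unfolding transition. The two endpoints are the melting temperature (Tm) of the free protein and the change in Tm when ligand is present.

Both endpoints will come from Chelex-treated material, with untreated aliquots run alongside. Even a protein with no metal site can collect stray zinc or other metals on its surface. These can survive chromatography and raise Tm, so melting the stock directly may overstate stability.

We will wash the resin in assay buffer until the pH holds, then mix protein, buffer and ligand separately with about 50 mg/mL for an hour. After removing the resin, we will use metal-free plastic and recheck pH and protein concentration. Treated and untreated samples will be melted with and without ligand, in triplicate, at matched concentration and ramp rate, at every reported pH.

The treatment effect is Tm(untreated) − Tm(treated). The ligand shift is Tm(treated, with ligand) − Tm(treated, alone).

The typical size of this error is not established. If the effect clearly exceeds replicate scatter, we will check that 1 mM EDTA gives a similar Tm, retreatment lowers it no further, and one equivalent of the suspected metal raises it again. Unchecked values will be labeled "as purified".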